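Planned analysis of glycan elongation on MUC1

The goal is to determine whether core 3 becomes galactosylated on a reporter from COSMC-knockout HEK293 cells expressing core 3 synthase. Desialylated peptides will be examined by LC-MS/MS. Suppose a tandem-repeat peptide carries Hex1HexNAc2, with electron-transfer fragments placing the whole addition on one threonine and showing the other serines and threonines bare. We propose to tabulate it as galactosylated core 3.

Only one residue is occupied, and that settles how to read this peptide. Fragments on either side of the threonine show that it carries the entire addition of about 568.21 Da, so the three sugars belong to one glycan.

Ambiguity arises when only the precursor mass is known, or when fragments fail to separate neighboring sites. Galactosylated core 3 then cannot be told from core 1 on one residue plus Tn on another. That alternative matters in these cells, whose MUC1 gives minor glycopeptides assigned as core 1 by MS. Because laboratories' findings diverge, our search of the full digest will check for it by allowing Hex1HexNAc1 with Tn and the core 3 compositions.

For the peptide described, however, core 1 plus Tn would require two occupied residues, and the spectrum shows that the remaining sites are empty. No additional knockout line or lectin assay is needed for this assignment. We will enter it as a single trisaccharide, galactosylated core 3, and count that threonine as an elongated site.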